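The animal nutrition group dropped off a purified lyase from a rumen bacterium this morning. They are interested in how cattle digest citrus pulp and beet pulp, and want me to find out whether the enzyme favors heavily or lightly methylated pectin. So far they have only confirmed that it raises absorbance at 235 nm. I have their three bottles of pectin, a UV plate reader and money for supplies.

Comparing three bottles would mix up methylation with chain length, which can be the better predictor of rate. Using one concentration could also mislead me, since methylation can move Km tenfold while Vmax moves much less.

1. I'll build up to about fifteen pectins, with polygalacturonic acid and several products sharing a similar degree of methylation (DM). Rhamnogalacturonans stay out because their backbone is different.

2. I'll size everything by size-exclusion chromatography against pullulan, noting apparent number-average molecular weight (Mn) and any broad or low-mass peaks. Short, highly esterified material worries me most.

3. I'll assay galacturonic acid (GalA) colorimetrically, then saponify and quantify methanol and acetate. As molar percentages of GalA, these give DM and degree of acetylation (DA).

4. I'll collect initial rates at 235 nm, beginning with 0.5 mg/mL pectin, pH 8 and 1 mM calcium throughout.

5. After scaling predictors as z = (value − mean)/SD, I'll fit rate = b0 + b1·zDM + b2·zDM² + b3·zMn + b4·zGalA + b5·zDA and weigh size against methylation. The square permits a peak at middling DM. DA can go first if it stays under about 4%, though beet pectin will probably exceed that.

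6. I'll check that DM and Mn aren't tightly correlated, then drop each pectin in turn and refit. Extra wells aren't extra substrates. If I can get only a handful, I'll just compare those of like size.

7. For three similarly long pectins near 0, 55 and 80% DM, I'll cover 0.01–2 mg/mL, fit v = Vmax·S/(Km + S), and compare Km and Vmax/Km. Without approaching saturation, I can quote only Vmax/Km. A downturn at the top could be calcium thickening the solution.

8. My figure will show activity against measured DM, with Mn marked and concentration stated. I'll name a preference only if it persists after accounting for size and the kinetics back it.

The size link is only correlational, and this enzyme may lack it. Matching profiles would make adjustment unnecessary. None of this tells me how the methyl groups are arranged along the chains.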